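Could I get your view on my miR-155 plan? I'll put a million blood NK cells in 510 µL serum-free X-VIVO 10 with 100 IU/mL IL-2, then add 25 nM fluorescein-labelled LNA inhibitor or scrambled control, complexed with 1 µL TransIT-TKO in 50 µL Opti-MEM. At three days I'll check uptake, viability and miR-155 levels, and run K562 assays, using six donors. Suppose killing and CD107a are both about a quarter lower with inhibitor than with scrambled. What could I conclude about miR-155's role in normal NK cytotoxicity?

Let's follow what the cells meet besides the inhibitor sequence. TransIT-TKO, the LNA chemistry, Opti-MEM and serum-free culture could each stress them or alter activation, but both arms receive them. To explain a 25% gap, the inhibitor would need extra toxicity or an off-target effect of its own. At 25 nM that is possible but not the likeliest explanation, provided viability matches and we plate equal numbers of live effectors.

Next we have the fluorescein, which could spill into a CD107a or target-cell channel. With both oligos labelled, similar uptake and separate channels for the assays, it should not produce parallel falls in killing and degranulation. It does also report oligo trapped in endosomes, and carried-over LNA can interfere with miR-155 PCR, so a rise in a target such as SHIP1 would strengthen our evidence of inhibition.

Finally, IL-2 does more than keep the cells alive: it primes killing and can influence miR-155 expression. It is matched between arms, so it cannot create the difference, although it does define the cell state we are studying.

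If those checks hold, we can reasonably conclude that endogenous miR-155 supports degranulation and K562 killing in primary human NK cells maintained in IL-2. Inhibition may be partial, so a quarter need not be its whole contribution, and freshly isolated resting cells may depend on it to a different degree. An untransfected arm would show how well the procedure preserves normal function, and a second inhibitor would confirm specificity.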